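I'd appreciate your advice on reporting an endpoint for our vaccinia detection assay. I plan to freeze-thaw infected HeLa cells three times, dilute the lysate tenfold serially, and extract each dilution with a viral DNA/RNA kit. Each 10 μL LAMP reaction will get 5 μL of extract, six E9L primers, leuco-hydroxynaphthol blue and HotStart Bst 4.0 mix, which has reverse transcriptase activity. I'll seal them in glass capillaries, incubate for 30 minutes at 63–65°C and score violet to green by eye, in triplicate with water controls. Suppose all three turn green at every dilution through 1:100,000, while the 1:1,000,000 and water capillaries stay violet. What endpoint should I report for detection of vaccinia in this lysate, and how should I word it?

Let's follow the target from the cell to the capillary. Inside an infected HeLa cell, E9L exists in packaged genomes, in replicating DNA that was never packaged, and as messenger RNA. When we freeze and thaw, the cell breaks open. The sturdy virions largely survive, while released RNA meets RNases during each thaw and while the dilutions wait. Extraction then opens the virions and collects whatever DNA and RNA remain. At 63–65°C, our enzyme can copy both.

So could we be detecting transcripts and unpackaged DNA as well as virions? Very likely, and if they raised the template count around tenfold, they could move the endpoint a whole step. That would matter if we claimed a limit in infectious particles or genome copies, or predicted performance on purified virus. But we are asking how far this lysate can be diluted and still test positive, and all those molecules are real vaccinia material in it. Their contribution leaves that answer intact.

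Could stray amplification or carryover explain the last green capillaries? It would have to turn all three at 1:100,000 while sparing every 1:1,000,000 and water capillary. That is unlikely, and the orderly cutoff is what we expect when template runs out. Uninfected HeLa extract would be useful for a separate specificity claim, but host material is very dilute at this endpoint.

We should report 1:100,000, worded like this: "Vaccinia E9L nucleic acid was detected in 3/3 reactions at every tenfold dilution of infected HeLa lysate through 1:100,000, and in 0/3 at 1:1,000,000; water controls were negative. Dilutions were made before DNA/RNA extraction, and 5 μL of extract was tested per 10 μL reaction, read visually after 30 minutes at 63–65°C." We can add the extraction and elution volumes, and note that the assay does not distinguish DNA from RNA or measure infectivity.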